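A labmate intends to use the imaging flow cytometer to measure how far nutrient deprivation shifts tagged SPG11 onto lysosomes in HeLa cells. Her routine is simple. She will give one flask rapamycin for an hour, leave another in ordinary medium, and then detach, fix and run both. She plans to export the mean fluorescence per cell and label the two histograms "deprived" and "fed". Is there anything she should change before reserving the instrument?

She needs a flask that is actually starved. In cultured human cells, an hour without nutrients increases recruitment of the AP-5/SPG11/SPG15 complex to lysosomes. An hour of rapamycin in fed HeLa cells drives tagged SPG11 off them, below the fed level. Both treatments lower mTORC1 activity, but her "deprived" sample would contain cells doing the reverse of what she wants to measure. That difference arises in the flask, so the choice of instrument does nothing to remove it.

I would revise the work as follows.

1. Seed three matched flasks for each of three replicates.

2. Keep the first in complete medium. Give the second 200 ng/ml rapamycin in medium. Wash the third three times and leave it in PBS containing calcium and magnesium. Incubate them together for 1 h at 37°C.

3. Harvest all three quickly and in the same way, without returning the starved cells to medium. Fix in 3% formaldehyde and permeabilize with 0.1% saponin.

4. Stain for the tag together with mTOR. Stain a parallel aliquot for the tag and LAMP1 to identify lysosomes.

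5. Collect focused, unsaturated images with the same laser powers and magnification throughout. Twenty cells per condition is the minimum, which this instrument will easily exceed.

6. Count spots using a single threshold. Drop mean fluorescence as the readout, because protein released from lysosomes can make a cell look brighter and so pass for recruitment.

7. Compare each treatment with the fed flask. She should expect more SPG11 spots and dispersed mTOR after starvation, and fewer SPG11 spots with mTOR still on lysosomes after rapamycin. The mTOR channel shows how the treatments differ, while recruitment has to be read from SPG11 itself.

She should book time for all three conditions, use the starved and fed spot counts to answer her question, and label the third histogram "rapamycin".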